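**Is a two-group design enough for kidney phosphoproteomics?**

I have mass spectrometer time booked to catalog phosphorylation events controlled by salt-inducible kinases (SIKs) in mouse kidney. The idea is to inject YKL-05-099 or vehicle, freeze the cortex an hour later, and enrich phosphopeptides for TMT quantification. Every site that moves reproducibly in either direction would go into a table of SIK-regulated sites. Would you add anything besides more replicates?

Add SK-124 as your main inhibitor, and measure parathyroid hormone (PTH) in the animals. YKL-05-099 pushes serum PTH up within roughly an hour, just when you plan to harvest. PTH activates protein kinase A in the kidney, so your table could include that kinase's substrates however many replicates you run.

The known example comes from chromatin. At mouse kidney Cyp27b1 enhancers, YKL-05-099 increases phospho-CREB severalfold, probably through PTH. SK-124 recruits the SIK-regulated coactivator CRTC2 there without increasing the hormone or phospho-CREB. That makes it worth checking your phosphosites for the same split.

Run both drugs, a matching vehicle for each, and a PTH-injected reference sampled by 30 minutes. Different labs get different results, so establish your own PTH curves at 0.5, 1 and 3 hours and at tissue collection, with vehicle bleeds at identical times.

Sites that respond to both inhibitors are probably on-target, though not necessarily direct substrates. Sites that respond only to PTH and a PTH-raising drug are probably hormonal. Reserve your table for those that also move when PTH does not.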